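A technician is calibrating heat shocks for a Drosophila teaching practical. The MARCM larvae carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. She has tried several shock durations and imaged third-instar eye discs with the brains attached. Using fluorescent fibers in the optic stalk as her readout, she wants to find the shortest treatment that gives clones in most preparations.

**1. What would most people try first, and why does it fail?**

They would call any preparation with a green fiber clone-positive. However, Bolwig's nerve, which serves the larval eye, should fluoresce even though Tub-Gal80 is present. Nearly every intact sample would pass, making an ineffective shock look ideal.

**2. What should she measure instead?**

In each stack, she should first locate the bundle running from the mouth-hook region, over the disc and down the stalk to the larval optic neuropil. It lacks cell bodies in the disc, and she should disregard it. A preparation is positive only if another fiber leads back to a green disc cell. For each duration, she divides positive preparations by all intact preparations examined.

**3. Which control sets her baseline?**

She needs larvae with every transgene but no shock, because GFP-negative animals show only autofluorescence. Clone-free samples should have one bundle and no labeled retinal growth cones, which is no reason to replace the Gal80 stock. This expectation rests on limited observation, so the control also checks it for her flies.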